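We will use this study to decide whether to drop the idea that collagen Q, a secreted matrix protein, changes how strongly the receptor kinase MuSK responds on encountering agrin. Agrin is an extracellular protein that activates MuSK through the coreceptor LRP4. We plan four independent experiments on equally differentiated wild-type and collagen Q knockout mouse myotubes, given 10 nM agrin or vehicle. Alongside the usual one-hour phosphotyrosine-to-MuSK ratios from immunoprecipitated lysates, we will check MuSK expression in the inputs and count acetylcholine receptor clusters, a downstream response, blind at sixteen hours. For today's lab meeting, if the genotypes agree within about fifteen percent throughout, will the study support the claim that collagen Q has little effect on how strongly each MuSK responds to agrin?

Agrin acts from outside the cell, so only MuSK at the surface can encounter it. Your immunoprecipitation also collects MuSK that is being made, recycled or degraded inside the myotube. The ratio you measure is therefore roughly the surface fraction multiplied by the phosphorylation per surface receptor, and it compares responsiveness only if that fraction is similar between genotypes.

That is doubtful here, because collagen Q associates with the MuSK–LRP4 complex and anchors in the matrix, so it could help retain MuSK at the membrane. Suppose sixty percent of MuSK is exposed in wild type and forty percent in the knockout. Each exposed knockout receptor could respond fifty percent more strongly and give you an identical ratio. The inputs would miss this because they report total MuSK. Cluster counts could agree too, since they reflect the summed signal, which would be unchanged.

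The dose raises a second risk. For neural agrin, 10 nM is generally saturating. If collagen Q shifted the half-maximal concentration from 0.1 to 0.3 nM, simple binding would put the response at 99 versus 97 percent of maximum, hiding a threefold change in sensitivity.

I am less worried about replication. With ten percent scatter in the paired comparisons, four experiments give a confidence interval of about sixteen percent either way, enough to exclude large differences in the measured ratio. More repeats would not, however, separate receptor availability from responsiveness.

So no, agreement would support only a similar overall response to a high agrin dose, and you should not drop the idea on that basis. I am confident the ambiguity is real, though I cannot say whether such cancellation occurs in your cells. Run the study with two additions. One is a subsaturating agrin dose, and the other is a measurement of how much MuSK is exposed. Your one-hour treatment affects how that should be done. Receptor kinases commonly undergo endocytosis once activated, so whatever remains outside at the end could be an unrepresentative remnant. Untreated sister dishes will tell you what agrin had available at the start.

Biotinylate those intact cultures on ice with a reagent that cannot cross the membrane, capture the labeled proteins and quantify MuSK against a stable surface loading control. Within each experiment, express both this value and your usual phosphorylation ratio relative to wild type. Provided total MuSK matches, dividing the ratio by the surface value estimates the response per accessible receptor.

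Keep the idea open until you can present overall phosphorylation, surface abundance and that estimate together. If all three agree closely at both doses, you can be reasonably confident that collagen Q has no large effect on MuSK responsiveness under these conditions.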